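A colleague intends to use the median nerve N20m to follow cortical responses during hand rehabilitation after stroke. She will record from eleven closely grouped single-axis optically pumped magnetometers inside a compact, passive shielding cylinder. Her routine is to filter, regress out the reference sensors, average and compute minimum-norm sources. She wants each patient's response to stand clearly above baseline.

Regression alone may leave removable noise. Add first-order homogeneous field correction after it, subtracting whatever looks uniform across the array. With this equipment, the ordinary N20m loses about half its sensor amplitude, yet sensor and source signal-to-noise ratios (SNR) generally improve. Responses altered by stroke need their own check.

She should process identical channels and trials with and without correction, using one inverse method, and score |peak mean − baseline mean| / baseline standard deviation. If this SNR generally rises and is highest at anatomically plausible sites, she should adopt the correction and accept the smaller response.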